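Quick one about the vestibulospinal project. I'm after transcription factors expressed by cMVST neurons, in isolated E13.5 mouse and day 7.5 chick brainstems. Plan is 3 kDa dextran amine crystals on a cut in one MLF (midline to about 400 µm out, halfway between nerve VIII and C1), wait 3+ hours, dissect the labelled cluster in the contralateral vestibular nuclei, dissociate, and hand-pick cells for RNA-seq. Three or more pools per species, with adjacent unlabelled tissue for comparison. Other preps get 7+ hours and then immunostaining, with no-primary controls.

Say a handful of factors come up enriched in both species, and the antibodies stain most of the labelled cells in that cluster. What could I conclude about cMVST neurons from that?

The obvious reading is that those factors are expressed by cMVST neurons in both species, with the RNA-seq finding the candidates and the staining placing the proteins in the traced cells.

What gives me a moment's pause is the tracer site. A cut in the mid-medulla labels axons passing that level whether or not they reach the cord, so you could pick up some neurons that end in the caudal medulla. In pooled RNA, even a small population like that could produce an enriched transcript if it expressed the gene strongly.

But how many would it take to explain your whole result? The antibodies stain most of the labelled cells, so for a factor to belong only to the contaminants, they would have to make up most of the cluster, in both mouse and chick. That fits the anatomy poorly. The contralateral MLF is the route cMVST axons take, and at these stages vestibular projection groups occupy fairly distinct, recognisable territories. Your cut is well caudal to the abducens nucleus, so it should largely miss the vestibulo-ocular projections. Labelled reticular neurons lie mostly more medially and are left behind when you dissect the vestibular cluster. A few cells with medullary endings may remain, but they would shift the percentage stained without accounting for a majority.

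So the reading holds. With clean no-primary controls, you can conclude that cMVST neurons express a shared set of transcription factors in E13.5 mouse and day 7.5 chick, enriched relative to neighbouring tissue and detectable as protein in most of the group. That supports a molecular signature conserved between birds and mammals. I'd give the percentage of traced cells positive for each factor in each species, and describe the factors as markers of the group and candidates for specifying its identity.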